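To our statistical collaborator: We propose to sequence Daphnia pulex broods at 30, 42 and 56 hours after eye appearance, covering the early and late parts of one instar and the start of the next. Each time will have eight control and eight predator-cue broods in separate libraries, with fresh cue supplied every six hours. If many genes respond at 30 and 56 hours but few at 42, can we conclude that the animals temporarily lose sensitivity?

Reply: Decay of the cue would be the obvious objection, but your frequent renewal answers it. My concern is that you would be comparing counts of significant genes between times when replicates may be unequally alike. Where development moves quickly, age-matched samples diverge, and an unchanged effect becomes harder to detect.

Your middle collection falls in the run-up to molting. Mixed phases there would widen the errors, and a lag among treated broods could cancel real induction of premolt genes. Either could create an apparently insensitive period.

Before interpreting a dip, allow for the fact that broods of identical age and instar can split into molt sub-stages, unevenly across treatments, with differences bigger than the cue response. I would identify these from expression clusters and the premolt markers kkv and nvd1, then compare within sub-stages where both treatments are replicated. Next I would take the first principal component of the markers' variance-stabilized counts, regress it on sampling stage, and use the residuals as a phase covariate at each time. Please collect spare broods at 42 hours, and judge sensitivity from the adjusted fold changes and their confidence intervals.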